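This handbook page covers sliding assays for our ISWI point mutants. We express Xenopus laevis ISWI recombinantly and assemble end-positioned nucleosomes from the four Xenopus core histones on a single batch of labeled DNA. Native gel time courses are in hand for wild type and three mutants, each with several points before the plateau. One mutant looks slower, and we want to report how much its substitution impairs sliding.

Analyze these time courses as usual, on the existing nucleosomes.

1. Check where the enzyme and histones come from. A remodeler given divergent histones, such as yeast INO80 on frog nucleosomes, can run far too slowly and conceal its response to nucleotide. Here both are from Xenopus, so no new octamer or histone swap is needed.

2. Confirm that each enzyme was saturating and in excess over nucleosomes. Doubling its concentration should leave the rate unchanged. Otherwise, weak binding could pass for slow sliding.

3. Divide the remodeled band by the total nucleosome signal in each lane. This corrects for uneven loading.

4. Fit that fraction to y = p + (y0 − p)exp(−kt), where y0 is the initial value, p the plateau and k the rate constant. A single endpoint would confuse speed with extent.

5. Report each mutant's k relative to wild type, with the spread across independent repeats. Because all reactions share one appropriate substrate, a reproducible drop can be read as a sliding defect caused by the mutation.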